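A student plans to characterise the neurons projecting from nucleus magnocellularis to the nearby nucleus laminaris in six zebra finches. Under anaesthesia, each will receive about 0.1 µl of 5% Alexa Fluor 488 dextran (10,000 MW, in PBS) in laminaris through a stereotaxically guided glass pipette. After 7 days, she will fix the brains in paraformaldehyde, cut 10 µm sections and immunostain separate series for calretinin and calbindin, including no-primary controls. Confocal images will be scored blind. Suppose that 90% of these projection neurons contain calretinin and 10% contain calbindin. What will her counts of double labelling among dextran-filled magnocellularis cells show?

A magnocellularis neuron first meets the tracer at its terminals in laminaris, where dextran enters through endocytosis and through processes damaged by the pipette. Over the following days, the largely inert tracer travels back to the soma. Axonal injury could alter calcium-binding proteins during this wait, but the neuron keeps its auditory nerve input, and its axon branches to laminaris on both sides, so a local injection leaves much of its arbor intact. To shift the counts substantially, many cells would have to cross from positive to undetectable, or the reverse. A modest change in brightness is much more plausible.

A neuron close to the injection might instead meet dextran directly, since 0.1 µl corresponds to a sphere roughly 0.6 mm across before diffusion. That would matter if it labelled a large population of non-projecting cells with different proteins. Magnocellularis, however, consists overwhelmingly of principal neurons that project to laminaris, so direct uptake would sample essentially the same population. Filled cells on the opposite side, well away from the injection, provide a convenient check.

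At fixation, the proteins are crosslinked in place, and the cell then passes through sectioning, detergent and washes. The standard Alexa Fluor 488 dextran of this size is aldehyde-fixable, so it should remain. Partial loss would mainly reduce the number of scorable cells without favouring either marker.

The neurons should therefore still represent the population of interest when counted. Roughly 90% of dextran-filled cells should stain for calretinin in one series, and roughly 10% for calbindin in the other. Because the series are separate, these figures will not show whether the two proteins occupy different cells or overlap.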